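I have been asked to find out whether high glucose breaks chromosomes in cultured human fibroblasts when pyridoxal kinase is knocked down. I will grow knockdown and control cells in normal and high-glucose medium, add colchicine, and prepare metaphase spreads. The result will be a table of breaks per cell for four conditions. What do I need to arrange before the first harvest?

I was going to assume that one colchicine dose means one arrest, but sugar combined with pyridoxal phosphate shortage makes that unsafe. In Drosophila dPdxk¹ brains in 1% glucose, about two fifths of mitotic cells keep their spindles. That is established only for that fly allele, so I must check my fibroblasts.

I will grow parallel coverslips for all four conditions, treat them identically, look for anaphases, and count spindle-bearing mitotic cells by tubulin immunostaining.

In the fly brains, 1.7 mM tyrosine throughout incubation roughly halves resistance. Here it is only worth trying, particularly as my medium already contains some. I cannot count on extra colchicine. Pyridoxal phosphate improves arrest in the flies but suppresses sugar-induced breakage, so I will save it for a rescue control.

If I see no spindles, I will harvest as usual. If I see some, I will try tyrosine in every condition, and keep it only if spindles decline and breakage stays similar to that in cultures without the supplement.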